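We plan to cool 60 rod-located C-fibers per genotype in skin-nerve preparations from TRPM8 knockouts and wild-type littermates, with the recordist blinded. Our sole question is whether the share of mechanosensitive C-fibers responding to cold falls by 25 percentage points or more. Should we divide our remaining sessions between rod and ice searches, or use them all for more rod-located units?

Biased scoring of marginal responses would be the usual concern, but your blinding covers that.

You are also drawing a modest sample from a mixed population, so a scarce class could go unrepresented. That misleads when a few exceptional members could change the conclusion. In TRPM8 knockouts, rod searches can overlook vigorous cold responders, probably through their rarity, and so understate how strongly the skin still signals cold.

You may well miss those fibers too. However, your endpoint counts each unit once, however hard it fires. A class absent from 60 units is unlikely to exceed about 5% of the population, which is ordinary sampling error beside a 25-point change. Ice-found units could not enter your percentage anyway, having been selected for responding. Use every session for the rod search, cool each unit you find, and report the difference with its confidence interval.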